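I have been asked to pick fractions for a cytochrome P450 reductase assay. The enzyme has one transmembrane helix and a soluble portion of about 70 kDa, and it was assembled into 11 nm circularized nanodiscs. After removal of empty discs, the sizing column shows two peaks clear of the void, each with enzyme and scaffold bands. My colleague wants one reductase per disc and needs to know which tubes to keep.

Could the doubly loaded discs be running late? That can happen when an extra copy pushes much of the lipid out of a fixed belt while adding little outside the membrane. Here, though, another helix replaces only a handful of lipids, and it brings 70 kDa of protein into the surrounding solution. A second reductase should therefore enlarge the particle, and I can read the trace normally. I will take the later peak as the one-copy pool and run the routine calibrated gel, expecting one enzyme for every two scaffolds.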